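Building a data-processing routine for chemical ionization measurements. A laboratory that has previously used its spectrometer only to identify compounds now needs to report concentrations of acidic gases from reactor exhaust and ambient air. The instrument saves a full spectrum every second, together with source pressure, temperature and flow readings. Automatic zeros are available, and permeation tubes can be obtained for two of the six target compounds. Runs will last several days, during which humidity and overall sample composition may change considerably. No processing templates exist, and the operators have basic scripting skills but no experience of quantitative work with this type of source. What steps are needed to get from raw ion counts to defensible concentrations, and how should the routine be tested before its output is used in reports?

I'd normalize each analyte signal to the reagent ions, subtract the zero, and divide by a humidity-dependent sensitivity. Build it in this order, leaving the raw files untouched:

- Calibrate the mass axis, integrate peaks, and check isotope patterns for interferences.
- Flag valve transitions and pressure, temperature or flow excursions.
- Normalize to the reagent ion plus its main clusters. Flag depletion beyond about 10%, and dilute exhaust to stay below that.
- Zero every 30 to 60 minutes at sample humidity, discard settling time, and interpolate.
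- Calibrate both permeation compounds at five levels and four or five humidities, with daily span checks. Verify tube output by weight loss or ion chromatography.
- For the other four, use certified cylinders or independently assayed vapor sources. Borrowed sensitivities can be off severalfold, so label those results semiquantitative.
- Correct for dilution and inlet losses, propagate uncertainties, and set detection limits at three standard deviations of repeated zeros.

Test first on synthetic data with known answers, gaps and drift, and check one file by hand. Then spike both real matrices at the inlet tip, aiming for 80 to 120% recovery. Finally, run for several days alongside an independent method, such as denuder sampling, and freeze the script version that passes.

Add a humidity sensor now, and keep the inlet short, warm and made of PFA, because acids stick.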